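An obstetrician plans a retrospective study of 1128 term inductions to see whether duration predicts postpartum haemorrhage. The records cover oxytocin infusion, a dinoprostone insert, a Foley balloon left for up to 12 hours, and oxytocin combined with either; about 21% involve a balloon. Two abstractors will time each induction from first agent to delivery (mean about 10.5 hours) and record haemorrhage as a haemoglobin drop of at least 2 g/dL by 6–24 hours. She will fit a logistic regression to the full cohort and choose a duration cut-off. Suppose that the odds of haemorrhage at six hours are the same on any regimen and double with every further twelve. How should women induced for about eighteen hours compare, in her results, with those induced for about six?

Eighteen hours is twelve hours longer than six, so the supposed relationship gives one doubling of the odds. This is a straight line on the log-odds scale, which is the form that logistic regression fits when duration is entered as a continuous variable. The expected coefficient is ln(2)/12, or about 0.058 per hour, equivalent to an odds ratio of about 1.06 per hour.

Pooling the regimens deserves a moment's thought. A balloon can stay in for up to twelve hours, so the 21% of women given one will probably be over-represented among the long inductions. That would distort the pooled estimate if the regimens carried different risks at a given duration, or if an hour with a balloon added less risk than an hour of oxytocin. Here, however, the odds at six hours and their rate of increase are the same on every regimen. Balloon users simply sit further along the same curve, and pooling introduces no bias.

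With 1128 women and a mean duration of about 10.5 hours, both durations should lie within the observed range. Provided that haemorrhage is reasonably common, as it usually is with this haemoglobin definition, she has a good chance of detecting the trend. Because the odds rise smoothly, any cut-off that she chooses will be a practical trade-off between sensitivity and specificity, and the comparison of these two durations should come from the continuous model.

Doubling the odds raises the probability by a little less than twofold. For illustration, a 10% risk at six hours would become about 18% at eighteen. Allowing for sampling error, women induced for about eighteen hours should show about twice the odds of haemorrhage of those induced for about six.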